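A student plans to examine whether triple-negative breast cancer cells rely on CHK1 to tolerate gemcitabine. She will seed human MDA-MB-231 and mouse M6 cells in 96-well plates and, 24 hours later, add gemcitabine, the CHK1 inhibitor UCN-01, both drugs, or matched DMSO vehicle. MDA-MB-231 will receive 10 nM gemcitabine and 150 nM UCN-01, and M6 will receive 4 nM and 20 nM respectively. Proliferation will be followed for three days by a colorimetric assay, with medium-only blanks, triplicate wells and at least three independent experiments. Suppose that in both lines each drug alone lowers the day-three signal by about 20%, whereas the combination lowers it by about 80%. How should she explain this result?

A colorimetric proliferation assay reports metabolic activity or biomass, so its signal falls with either arrest or death. If the drugs acted independently, each leaving 80% of the control signal, together they would leave about 64%. The observed 20% is far lower. Reduced metabolism per cell could imitate this, but it would require a roughly threefold drop specific to the combination in both lines. Gemcitabine-arrested cells tend to enlarge, which would more likely hide some of the reduction in cell number.

The more serious question is specificity, since UCN-01 also inhibits PKC, PDK1 and other kinases. However, it inhibits CHK1 at low nanomolar concentrations, and 20 to 150 nM is a reasonable range for checkpoint inhibition in cells. If CHK1 were irrelevant and UCN-01 merely added unrelated toxicity, the signal should remain near 64%. Another target would have to produce most of the gemcitabine sensitization in both lines, including at just 20 nM. Some contribution is possible, particularly at 150 nM, but it is unlikely to dominate.

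She should report a greater-than-independent effect that supports reliance on CHK1 to tolerate gemcitabine. Gemcitabine depletes deoxynucleotides and stalls replication, while CHK1 protects stalled forks, restrains new origin firing and delays mitosis. Inhibiting it turns tolerable stress into damage that prevents further growth. CHK1 knockdown or a more selective inhibitor would strengthen the attribution, and a direct death assay would be needed before describing the 80% reduction as killing.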